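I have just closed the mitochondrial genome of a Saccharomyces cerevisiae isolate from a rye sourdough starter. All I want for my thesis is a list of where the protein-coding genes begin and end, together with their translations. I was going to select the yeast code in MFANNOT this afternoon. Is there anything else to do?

Select the mold code (`-g 4`) to get your list of positions. The yeast setting permits AUA starts, so MFANNOT often reaches too far into the AT-rich DNA before a gene, with no broken reading frame to alert you.

Then cut out and join each gene's exons and translate them separately using the yeast code, table 3. Report those translations and that table, because the mold code gets CUN and AUA wrong for your isolate. Finally, check that the core genes start at AUG and line up with curated S. cerevisiae proteins.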